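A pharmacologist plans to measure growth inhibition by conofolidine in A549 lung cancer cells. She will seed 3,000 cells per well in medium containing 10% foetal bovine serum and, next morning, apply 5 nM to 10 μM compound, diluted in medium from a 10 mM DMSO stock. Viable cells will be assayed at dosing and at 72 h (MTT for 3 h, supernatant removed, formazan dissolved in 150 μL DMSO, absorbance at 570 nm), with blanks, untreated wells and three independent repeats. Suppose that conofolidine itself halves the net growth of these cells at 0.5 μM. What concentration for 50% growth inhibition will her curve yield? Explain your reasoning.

Since her controls are untreated, you might first ask whether DMSO adds to the inhibition. Reaching 0.5 μM from 10 mM is a 20,000-fold dilution, leaving 0.005% DMSO. A549 growth generally starts to suffer at roughly 0.5 to 1%, at least a hundred times higher. Even her top dose contains only 0.1%, so solvent should not move the midpoint.

The controls could also run out of room or saturate the assay. With a doubling time of roughly a day, 3,000 cells become about 4,000 at dosing and 30,000 to 40,000 at the end. That approaches confluence in a standard 96-well plate, but any flattening should come late and shift the estimate only modestly.

MTT measures reducing activity, so enlarged, arrested cells could each give extra signal. That would matter most under strong arrest. At the midpoint the population still expands about fivefold, and nothing given suggests a large change in signal per cell.

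Her curve should yield a GI50 of about 0.5 μM. She should read it where the treated absorbance minus the dosing-time absorbance is half the corresponding increase in untreated wells, which matches the definition of halved net growth.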